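When an assay responds to more than its target, the target is credited with too much. Dye coupled to a preparation of virus-like particles, for instance, also attaches to stray cell vesicles. These may be a minority yet hold almost all the label, so overall brightness greatly exaggerates labelling of the particles themselves.

Similarly, bacterial polysaccharide is estimated from the Congo red removed when a culture is spun down. The antibiotic gentamicin can also bring dye down, probably through attraction between opposite charges, and this counts as polysaccharide. The chemistry differs, but each reading conceals a second contributor.

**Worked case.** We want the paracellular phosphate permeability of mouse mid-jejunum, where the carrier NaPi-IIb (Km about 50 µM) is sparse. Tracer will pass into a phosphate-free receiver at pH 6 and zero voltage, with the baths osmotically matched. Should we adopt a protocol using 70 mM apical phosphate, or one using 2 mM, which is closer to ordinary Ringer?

Either protocol lumps two routes together, and the error grows with the unwanted route's share. Carriers add to tracer arrival as vesicles add to brightness and gentamicin to dye loss, making the junctions appear too open. Unlike an antibiotic, however, carriers cannot just be left out of the medium.

Both concentrations saturate NaPi-IIb, but a small, capped flux still matters when diffusion is also small. In mouse jejunum, absorption outstrips reverse flux at 2 mM, whereas at 70 mM the two are much larger and similar. Choose 70 mM, and reverse both gradient and tracer in matched pieces. Put a confidence interval on the ratio of the two fluxes, and confirm that it lies close to one before reporting flux divided by concentration as paracellular permeability.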